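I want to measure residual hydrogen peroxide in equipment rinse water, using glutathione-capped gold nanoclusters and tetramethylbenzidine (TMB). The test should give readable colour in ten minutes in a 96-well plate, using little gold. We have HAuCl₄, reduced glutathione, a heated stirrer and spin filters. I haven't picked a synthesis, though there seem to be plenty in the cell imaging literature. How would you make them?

Best answer: Ask what those authors were selecting for. A published method is shaped by whatever its developers measured, and a property they ignored may be poor without anyone noticing. Matching their particle size won't protect you from that.

Imaging groups want brightness, whereas you need turnover. The common luminescent synthesis runs at about pH 2 and yields slow catalysts, so you'd need more gold or longer waits, and might miss faint peroxide residues.

Growing the clusters at pH 10 makes them oxidise TMB around 30 times faster. That's an empirical finding, possibly related to ligand bonding or gold oxidation state, as size and ligand content stay similar.

To 14.72 mL water, add 2.00 mL fresh 20 mM HAuCl₄, then quickly add 3.00 mL of 20 mM glutathione. Follow with 280 µL of 1 M NaOH and check for about pH 10. Only then heat, at 70 °C and 500 rpm for 24 hours. Exchange three times into phosphate-buffered saline on 10 kDa filters.

The 30-fold figure applies with abundant peroxide, so check the benefit at your trace levels against a small unadjusted batch at equal gold. Buffer both standards and rinse samples to about pH 3 for the colour reaction, because even base-grown clusters lose activity at neutral pH.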